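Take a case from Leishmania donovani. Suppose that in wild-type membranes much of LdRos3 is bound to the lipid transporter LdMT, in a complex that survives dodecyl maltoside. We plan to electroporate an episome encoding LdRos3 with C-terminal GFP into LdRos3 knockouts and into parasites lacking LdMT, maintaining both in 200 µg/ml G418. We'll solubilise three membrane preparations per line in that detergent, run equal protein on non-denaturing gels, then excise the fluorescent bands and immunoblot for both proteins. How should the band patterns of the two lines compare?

In your LdRos3 knockout, the fusion can pair with endogenous LdMT without competition from untagged LdRos3. In the LdMT-null line, that partner is unavailable. G418 maintains the episome and should not affect the pairing, while the complex tolerates your detergent and GFP stays fluorescent in a non-denaturing gel.

The tag could interfere with folding or assembly, but it would have to prevent most binding to erase the difference. That seems unlikely, because GFP sits on the cytoplasmic tail, while this family makes extensive contacts through its ectodomain and transmembrane helices. Restored miltefosine sensitivity in the complemented knockout would confirm function.

Selection at 200 µg/ml could also drive expression beyond the available LdMT. That would add free fusion and reduce the fraction in the complex, but would hide the complex only if the excess smeared across its position. Adding roughly 125 kDa of LdMT to a roughly 70 kDa fusion should give a resolvable shift, even with bound detergent.

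You should therefore see a slower fluorescent band containing both proteins in the complemented LdRos3 knockout, probably alongside a faster band containing LdRos3-GFP alone. The LdMT-null line should lack the complex band and retain the faster one, with no LdMT signal in any excised band. Fusion retained in the endoplasmic reticulum will still be recovered in total membranes. The free band may be strong in both lines, so the informative difference is the upper band that blots for both proteins.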